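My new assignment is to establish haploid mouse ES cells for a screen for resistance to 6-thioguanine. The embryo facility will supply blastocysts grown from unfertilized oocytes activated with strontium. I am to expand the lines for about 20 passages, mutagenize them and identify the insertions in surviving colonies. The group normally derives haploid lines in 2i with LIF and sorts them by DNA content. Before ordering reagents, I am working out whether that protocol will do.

These blastocysts come from activated, unfertilized oocytes, so their genome is entirely maternal. The H19 and IG differentially methylated regions acquire their germline methylation in the male, which means that my cells start without those paternal marks.

The medium would need more thought if I were deriving sperm-derived haploids to make pups. Those cells lose the marks in 2i, and more slowly in serum even with a Src inhibitor replacing the MEK inhibitor. I would then keep Src and GSK3 inhibitors and LIF present throughout, and allow serum only for the outgrowth and the first passage or two.

Here I have no paternal imprint to preserve. Maternal imprints may drift in 2i, but my readout is drug survival in a dish, and it does not call for a faithful parental genome.

I will order the usual 2i and LIF reagents and follow the group's protocol. My effort belongs in sorting for haploid cells, especially just before mutagenesis, running a kill curve and confirming the hits with independent knockouts.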